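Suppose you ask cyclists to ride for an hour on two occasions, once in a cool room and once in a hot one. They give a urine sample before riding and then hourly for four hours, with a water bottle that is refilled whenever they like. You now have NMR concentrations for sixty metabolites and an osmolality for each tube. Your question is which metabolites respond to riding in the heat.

Notice the refilled bottle. Hot riders will probably drink more, so dilution may differ by both hour and condition. You would normally divide by osmolality, but if that falls from 900 to 300, anything that stays flat appears to triple. Noise does this, and so does a constant typed into an empty cell.

So look at the raw numbers first. Open the spectra of the most watery samples, check the peak fits, and count values below the quantification limit for every hour in each room. Drop broadly unreliable metabolites, or use them only where measurable. Flag occasional low readings, and treat nondetects as censored.

Next, plot log concentration against log osmolality. A slope near one supports division. A narrow, flat band means you should analyze that compound separately, undivided. Look within each hour and room too, because a real rise can hide dilution. No cutoff is validated, so weigh the slope's uncertainty.

Only then divide the survivors by osmolality and take logarithms. Recheck any response shaped like one over osmolality.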